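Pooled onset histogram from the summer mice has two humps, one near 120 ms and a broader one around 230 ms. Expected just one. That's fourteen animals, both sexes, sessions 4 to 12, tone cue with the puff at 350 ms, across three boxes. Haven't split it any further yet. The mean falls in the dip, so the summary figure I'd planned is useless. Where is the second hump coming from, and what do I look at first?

The 230 ms hump could be the ordinary timed conditioned response, and the 120 ms one a short-latency response to the tone, which mice often show. True startle begins earlier, usually within 50 ms, although smoothing or a late threshold crossing can make it look later. But 120 ms is also a normal conditioned onset, and the broad hump could be small random eyelid movements passing your threshold, especially in early sessions and poor learners.

Split by animal first, with the panels grouped by box, because pooling could also create two humps. If the humps follow boxes, measure tone level and cue-to-recording delay, and correct any offset. If they follow animals regardless of box, check learning strength, then sex. Next compare sessions 4 to 6 with 10 to 12, since onset can shift with training.

Then overlay about twenty raw traces from each hump and plot onset against amplitude. A quick step that plateaus before a second rise supports a separate early component. Score the two separately, and try a softer tone or a light cue next time. A smooth rise peaking near 350 ms in both sets suggests real conditioned responses, with smaller ones crossing threshold later. For those, estimate onset by extrapolating the rise back to baseline. Small movements with scattered peaks may be random, which extrapolation won't fix. Check by running the detector on stimulus-free periods. If it finds similar events, try a stricter threshold and adjust timing comparisons for each trial's amplitude.

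For the figure, show each animal's distribution and its fraction of early onsets. Eyelid closure just before the puff makes a good single learning measure either way.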